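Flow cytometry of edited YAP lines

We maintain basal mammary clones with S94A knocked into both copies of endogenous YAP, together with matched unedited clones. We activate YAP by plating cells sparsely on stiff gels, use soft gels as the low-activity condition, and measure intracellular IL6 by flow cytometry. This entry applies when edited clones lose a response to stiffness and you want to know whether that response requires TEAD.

Make TEAD knockdown in the unedited clones your main test. Editing avoids overexpression, but S94A still compromises association with serum response factor (SRF), and it can erase an IL6 response that TEAD loss would increase.

1. Identify and silence all expressed TEAD paralogs, since one may cover for another.
2. Plate control and knockdown cells on both gels, so each has its own baseline. Include YAP knockdown, because stiffness also acts through other pathways.
3. Check for reduced CYR61 and ANKRD1 transcripts. If they persist, the run is uninformative.
4. Calculate stiff minus soft median fluorescence, then divide the TEAD knockdown value by the control value. Review the raw medians, because baselines can move.
5. Read a ratio near zero in healthy cells as support for dependence, and one near or above one as evidence against it. Intermediate ratios may mean partial dependence or leftover TEAD.
6. Restore shRNA-resistant TEAD to check for off-target effects.
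7. Deplete SRF before crediting it, because evidence for that mechanism is limited and may not extend to stiffness responses.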